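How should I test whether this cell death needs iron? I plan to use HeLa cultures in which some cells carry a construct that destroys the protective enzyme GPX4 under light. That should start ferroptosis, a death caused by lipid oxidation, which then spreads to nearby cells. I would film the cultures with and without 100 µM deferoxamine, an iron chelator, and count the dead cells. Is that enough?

**Best answer:** Deferoxamine alone is the customary test, but it can give a false negative. In this HeLa system, 100 µM curbs spread while the light-triggered cells still die. The membrane-permeable chelator 2,2′-bipyridyl, at 100 µM, saves both groups.

Labs don't all get the same result, so put vehicle and each chelator on one plate, lit and unlit, with matched solvent. Mark the construct-bearing cells beforehand, since their fluorescent tag is degraded too. Count them separately from their neighbors, or reduced spread will resemble partial rescue of everything.

**Comment:** How much can I trust bipyridyl? What if my cells die anyway?

**Reply:** It works in this system, but it also binds other metals. Back up a rescue by confirming that GPX4 still disappears and that the lipid antioxidant ferrostatin-1 protects at 3–5 µM. Try adding that before the light. If neither chelator helps, use ferrostatin-1 and an illuminated construct lacking the degradation tag to look for another death pathway or light damage. If only bipyridyl rescues and its controls hold, make it your iron test.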